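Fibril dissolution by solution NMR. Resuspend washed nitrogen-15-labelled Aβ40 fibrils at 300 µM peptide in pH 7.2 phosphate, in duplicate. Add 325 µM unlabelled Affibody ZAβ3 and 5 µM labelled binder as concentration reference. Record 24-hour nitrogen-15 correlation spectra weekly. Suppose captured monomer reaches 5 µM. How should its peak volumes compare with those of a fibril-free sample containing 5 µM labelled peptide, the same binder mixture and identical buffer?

I first ask whether the molecule giving the signal is the same in both tubes. Fibril cores tumble too slowly to appear, while released peptide meets a large excess of binder with nanomolar affinity. Essentially all the soluble peptide should therefore be in the same small, slowly exchanging complex in either sample.

Could the remaining 295 µM of fibrillar peptide weaken that signal? Free Aβ can exchange with fibril surfaces and lose intensity through faster relaxation. Here, though, the binder buries the hydrophobic segments responsible for that contact. A substantial fraction of the complex would have to stick, or exchange rapidly with the surface, and I see little reason to expect that. The fibrils amount to only about 1.3 mg/ml, so they should barely affect local tumbling. Settling may degrade the shimming, but that affects heights more than volumes, and the internal reference shares the effect.

I also wonder whether the reference changes as peptide is captured. Labelled and unlabelled binder compete equally, so only about 1.5% of the reference is bound, or about 3% if the concentration counts subunits. That fraction is small and identical in both tubes.

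I therefore expect essentially equal peak volumes, a ratio near one, for corresponding resolved peaks of bound Aβ at the same temperature and acquisition settings. Noise at 5 µM might give roughly 10–20% scatter. I'd normalize several well-dispersed bound-peptide peaks to the binder reference and use the fibril-free sample as a direct 5 µM calibration.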